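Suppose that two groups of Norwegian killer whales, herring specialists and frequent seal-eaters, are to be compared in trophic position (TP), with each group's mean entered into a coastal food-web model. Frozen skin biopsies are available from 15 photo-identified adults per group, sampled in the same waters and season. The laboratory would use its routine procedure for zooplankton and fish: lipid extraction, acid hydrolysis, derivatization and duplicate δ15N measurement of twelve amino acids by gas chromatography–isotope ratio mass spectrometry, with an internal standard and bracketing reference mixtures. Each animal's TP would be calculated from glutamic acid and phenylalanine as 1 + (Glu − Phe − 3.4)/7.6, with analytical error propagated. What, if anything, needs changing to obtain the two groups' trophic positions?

The food-web model needs absolute trophic positions, so both the isotope measurements and their conversion must hold for each group. Skin supplies ample protein, and the standards and duplicates address analytical drift and precision. Sampling adults in the same waters and season limits age and seasonal effects, while phenylalanine is intended to correct for remaining baseline differences.

The conversion assumes that every trophic step widens the Glu − Phe gap by 7.6‰, a value suited to plankton and many fish. Enrichment depends on dietary protein and nitrogen excretion, however, and is expected to be substantially smaller in urea-excreting carnivores eating high-quality protein. For illustration, if a mammalian step adds 3.8‰, a whale eating herring at TP 3.2 would read as 3.7 instead of 4.2.

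A shared offset would at least preserve the difference between groups, but their food chains differ. Herring to whale contains one mammalian step, whereas herring to seal to whale contains two. A whale eating only such seals would read as 4.2 instead of 5.2, so the bias would grow with seal consumption. Modest differences in phenylalanine enrichment could then erase or even reverse the remaining contrast. Propagating analytical error captures none of this.

Substituting one smaller divisor would misrepresent the lower steps. An equation with separate mammalian steps is more realistic, but requires enrichment factors for seals and whale skin that these biopsies cannot independently establish.

Anchoring the estimate to local prey avoids reconstructing the whole chain. Herring specialists should lie about one level above herring, and their bulk skin δ15N provides a reference for a herring diet in the same species and tissue. The other group's excess over that reference, divided by the seal-minus-herring difference, estimates its seal-derived protein fraction. This still assumes two dominant prey and similar bulk enrichment on both diets.

The calculation therefore needs replacing before any means enter the model. Measure bulk δ15N in lipid-extracted skin and local herring and seal muscle, estimate the diet fractions, and calculate each whale's TP as one plus the diet-weighted TP of its prey, using prey positions consistent with the model. Carry uncertainty in prey positions and diet-dependent enrichment into both group means.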